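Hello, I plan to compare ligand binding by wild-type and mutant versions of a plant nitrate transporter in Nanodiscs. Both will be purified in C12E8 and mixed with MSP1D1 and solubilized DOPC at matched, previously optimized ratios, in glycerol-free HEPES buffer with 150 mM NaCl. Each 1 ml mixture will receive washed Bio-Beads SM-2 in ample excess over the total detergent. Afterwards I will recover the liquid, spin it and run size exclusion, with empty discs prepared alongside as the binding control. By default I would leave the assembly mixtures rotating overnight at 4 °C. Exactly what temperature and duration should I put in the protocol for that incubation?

The incubation must keep the lipid fluid, remove the detergent and preserve both proteins. DOPC melts at about −17 °C, so it is fully fluid at 4 °C. The warmer assembly temperatures used for DMPC or DPPC reflect their higher phase transitions and offer no such benefit here.

The most plausible route to a misleading comparison is incomplete detergent removal. C12E8 has a low critical micelle concentration, roughly 0.1 mM, and adsorption slows in the cold, so residual detergent could leave poorly formed particles or disturb binding. However, a low critical micelle concentration is mainly an obstacle to dialysis. Bio-Beads adsorb C12E8 efficiently, and with ample excess capacity and continuous mixing in only 1 ml, removal should take hours. An overnight incubation leaves a reasonable margin, and size exclusion then separates the discs from aggregates and vesicles.

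The opposite concern is that prolonged bead contact could strip lipid or protein. Lipid adsorbs much less readily than detergent, and assembled discs are largely excluded from the bead pores. The ratios have already been optimized, and modest losses would chiefly reduce yield without changing the affinity of the recovered transporter.

A less stable mutant could also lose activity during assembly and appear to bind poorly, which empty discs would not reveal. Yet nothing stated suggests such instability, and the vulnerable period in detergent ends as the discs form. Warming would shorten that period but would generally accelerate unfolding too, so it offers no clear protection. The absence of glycerol is appropriate, since high concentrations interfere with assembly.

None of these risks justifies changing the default. The protocol should read: “Incubate with Bio-Beads at 4 °C for 16 hours with gentle end-over-end rotation.” Sixteen hours is a convenient definition of overnight, with no sharp optimum implied, and applies equally to wild-type, mutant and empty discs.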